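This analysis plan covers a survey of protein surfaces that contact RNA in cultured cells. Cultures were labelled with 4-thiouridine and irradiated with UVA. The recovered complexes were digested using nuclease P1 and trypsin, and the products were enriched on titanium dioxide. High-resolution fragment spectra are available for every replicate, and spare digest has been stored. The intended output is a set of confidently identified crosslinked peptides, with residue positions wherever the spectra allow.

Every search will include the mononucleotide diphosphate adduct, C9H12N2O11P2 (+385.9916 Da), together with the monophosphate, C9H11N2O8P (+306.0253 Da). Both reflect H₂S loss on crosslinking. P1 specificity predicts only the lighter form, but the heavier one can outnumber every other adduct after titanium dioxide enrichment. A list restricted to one phosphate per nucleotide would silently miss it, whether or not dinucleotides were included.

An exploratory search will determine the remaining entries. It will cover dinucleotides containing C (+611.0666 Da), U (+612.0506 Da), A (+635.0778 Da) or G (+651.0727 Da), plus forms that gain HPO₃ (+79.9663 Da) or keep H₂S (+33.9877 Da). Only well-supported candidates will go forward, because surplus entries increase chance matches.

Adducts will be modelled as cleavable and allowed on all residues, with up to three missed tryptic cleavages. We will evaluate peptide fragments bearing the full adduct, phosphate-loss products, the base alone (+94.0167 Da) or no remnant, and select the combination that maximises spectrum matches at a false discovery rate of 1%.

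Protein phosphorylation will not be a variable modification in this search. Since a phosphorylated peptide with the lighter adduct has the same mass as its unphosphorylated counterpart with the heavier one, two checks will locate the phosphate. First, each reported diphosphate site will need several fragment ions excluding phosphorylation of serine, threonine and tyrosine. Second, spare digest will receive lambda phosphatase, which has little activity on nucleotides, and a separate count of ordinary phosphopeptides will establish that the enzyme worked. Persistence of the diphosphate matches will support the assignment for the class as a whole. Their loss will prompt re-examination as phosphopeptides.

Finally, we will report each adduct's share of identifications. Support for diphosphate dominance is still slim, its proposed origin in dinucleotide breakdown is unconfirmed, and the distribution may depend on sample preparation.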